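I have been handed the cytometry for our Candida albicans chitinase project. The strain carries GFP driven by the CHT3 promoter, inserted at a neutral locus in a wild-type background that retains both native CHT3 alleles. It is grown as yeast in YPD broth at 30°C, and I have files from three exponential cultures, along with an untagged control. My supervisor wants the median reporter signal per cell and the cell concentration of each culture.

A rushed analysis would report too few cells, each too bright, if many of the events were really chains. Seeing CHT3 and YPD together makes me ask whether that could happen here. When both copies of the gene are deleted, daughters stay attached to their mothers in this broth, and the cytometer reads each group as one object. For such a strain I would grow fresh material on Winge agar at 30°C and collect it straight into PBS.

This strain, though, still has both native alleles. The reporter only uses an extra copy of the promoter, so the cells make their chitinase and should separate normally. I have no reason to regrow them, and a different medium might change the very expression I have been asked to measure.

I will use the files I have. I will exclude debris, apply my ordinary singlet gates, and subtract the untagged control's median from each reporter median. Concentrations will come from the yeast events before singlet gating, the volume analyzed and the dilution, with budding pairs counted once as usual.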